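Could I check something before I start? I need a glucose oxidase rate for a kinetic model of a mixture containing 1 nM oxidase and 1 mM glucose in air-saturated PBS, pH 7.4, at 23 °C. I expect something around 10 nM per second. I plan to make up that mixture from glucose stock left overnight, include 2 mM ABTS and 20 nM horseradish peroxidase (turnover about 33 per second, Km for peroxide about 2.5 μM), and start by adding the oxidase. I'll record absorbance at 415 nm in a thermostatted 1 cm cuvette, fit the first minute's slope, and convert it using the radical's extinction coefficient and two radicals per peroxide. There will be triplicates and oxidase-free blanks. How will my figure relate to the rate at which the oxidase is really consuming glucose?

The oxidase makes one peroxide per glucose, so colour tracks glucose consumption once the peroxidase keeps pace. Its capacity is 20 nM × 33 per second, or 660 nM per second, far above your expected rate. Would the initial lag spoil the fit? Dividing Km by that capacity gives roughly 4 seconds, which lowers a full minute's slope by only about 2%. You'll consume around 0.6 μM each of glucose and oxygen, so neither runs down, and the overnight stock has reached anomeric equilibrium. I'd expect an absorbance rise of roughly 0.04, which is readily measurable. Your figure should match the real glucose consumption rate within a few percent, and you can use it in your model.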